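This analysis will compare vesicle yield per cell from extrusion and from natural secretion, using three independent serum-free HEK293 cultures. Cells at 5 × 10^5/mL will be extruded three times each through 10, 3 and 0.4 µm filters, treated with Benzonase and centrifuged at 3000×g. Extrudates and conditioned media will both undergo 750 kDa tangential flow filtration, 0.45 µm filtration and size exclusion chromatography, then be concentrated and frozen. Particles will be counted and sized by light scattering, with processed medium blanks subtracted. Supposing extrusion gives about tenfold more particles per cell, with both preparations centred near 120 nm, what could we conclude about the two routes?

It helps to follow a cell down each route. In the extruder, it is squeezed and torn open within minutes, and its plasma and internal membranes reseal into small vesicles. Any brief stress while it waits matters little beside that rupture. It also releases chromatin and protein aggregates, which light scattering could count as particles and a medium blank would not remove. However, Benzonase, centrifugation, tangential flow filtration and size exclusion remove much of that material. Contaminants would have to make up about 90% of the final count to erase your difference, which is unlikely when a disrupted cell supplies so much membrane.

The secreting cell stays alive, releasing vesicles and taking some back up throughout conditioning. Its yield is therefore a net accumulation over your chosen interval, whereas extrusion is a single, destructive harvest. If serum-free conditions stressed it, dying cells could add particles, but adapted HEK293 cultures generally do well, and that error would tend to shrink extrusion's advantage. Report the conditioning time, viability and the cell count used as the denominator.

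Once formed, both kinds of vesicle experience the same filters, column, concentration and freezing. Some will be lost or aggregate, but recovery would need to differ about tenfold to create the whole result, which is improbable for similarly sized membrane particles. The shared processing and the detection limit do favour a common size range, so the matching sizes describe the finished preparations.

You could conclude that extrusion gives about ten times more recovered particles per cell than secretion over your collection period, with a similar typical size of about 120 nm. That is a real yield advantage under this protocol. Whether the two products share cargo, membrane orientation or biological activity would need separate measurements.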